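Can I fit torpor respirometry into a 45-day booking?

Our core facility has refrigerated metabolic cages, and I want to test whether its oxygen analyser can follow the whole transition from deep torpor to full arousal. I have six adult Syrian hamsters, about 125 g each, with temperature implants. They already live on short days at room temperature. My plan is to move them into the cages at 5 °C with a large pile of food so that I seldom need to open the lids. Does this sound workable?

That pile of food will probably cost you the recording. Well-provisioned hamsters often stay warm for months, while dwindling supplies prompt them to hibernate.

Ask your ethics committee to cover cold plus food restriction, as an animal that fails to rewarm can die. Keep one hamster per cage on eight hours of light, with water throughout and ordinary meals until day 20. Check that each is still 115–135 g and take away anything cached, preserving the nest. Offer 10 g on day 21, 5 g the next day and 3 g every day after that. Torpor should appear around day 31.

Don't treat their short-day history as a substitute for the three cold weeks. After just one week of cold, they may all enter torpor, but expect only about half to keep cycling.

These figures come from one laboratory, so try a pilot with a single food. Three grams provides about 11 kcal as chow or 17 kcal as sunflower kernels, and which was intended is unclear. Log temperature at least every 90 minutes, film breathing for five minutes daily, and set weight-loss and bout-length rescue limits. Undetectable breathing needs a vet immediately.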